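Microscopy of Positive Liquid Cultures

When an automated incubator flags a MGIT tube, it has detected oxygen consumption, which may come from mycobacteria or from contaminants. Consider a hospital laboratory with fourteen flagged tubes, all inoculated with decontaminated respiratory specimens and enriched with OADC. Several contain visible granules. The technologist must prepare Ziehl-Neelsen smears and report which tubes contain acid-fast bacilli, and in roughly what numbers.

The result depends heavily on keeping the cells on the slide. Heat-fixed broth adheres poorly even when it contains albumin, and so much can wash away during staining that a positive culture reads as negative. Following heat with UV-C makes the albumin an effective adhesive. The protein probably cross-links into a film, although this mechanism is unproven.

First, confirm that albumin is present, since the light needs it to work. Standard OADC enrichment provides roughly 0.5% bovine serum albumin, so neither extra adhesive nor centrifugation is required. For albumin-free suspensions, try adding that concentration.

Under the usual containment, spread 30–50 µL thinly over a circle 1 cm across. Air-dry it completely and heat it at 65°C for 2 hours.

Next, irradiate the uncovered smear, facing upward, for 10 minutes in a crosslinker delivering about 3.5 mW/cm². For other crosslinkers, start near 2.1 J/cm², using this formula:

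Time in seconds = 1,000 × dose in J/cm² ÷ irradiance in mW/cm².

Alternatively, leave the slide beneath the germicidal lamp of a closed biosafety cabinet for at least 4 hours. Stain normally, without assuming that the organisms are dead.

Calibrate each lamp with a triplicate time series from one culture, pairing every slide with a control under dark paper. A retained smear looks hazy after staining, but so does cell-free medium. Therefore, code the slides and count bacilli in 100 fields at 1,000×. Select the shortest exposure that retains abundant, well-stained cells.

The background will be darker red, with more debris and contaminants. False-positive rates are unknown, so process uninoculated medium alongside the cultures. UV can also weaken acid-fast staining, which dense growth may conceal, and sparse samples and direct specimens need separate validation. Whether this procedure outperforms coated slides, serum adhesives or chemical fixatives is not established.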